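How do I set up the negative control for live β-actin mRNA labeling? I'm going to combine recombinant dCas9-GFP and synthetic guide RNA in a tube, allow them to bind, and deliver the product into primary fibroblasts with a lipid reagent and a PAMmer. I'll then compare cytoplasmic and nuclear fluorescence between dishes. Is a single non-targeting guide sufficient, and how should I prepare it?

One is sufficient to start. Tandem cassettes and copy-matched control plasmids matter when cells strongly and stably express dCas9, where one U6 cassette can supply too little guide for visible relocation. Since you load the protein in a tube, there is no cassette number to adjust.

Assemble the non-targeting complex with the same protein batch, guide-to-protein ratio and incubation. Match the lipid and PAMmer amounts, then image both dishes with identical timing and settings. Measure absolute cytoplasmic intensity as well as the ratio. Accept labeling that exceeds this control and agrees with smFISH.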